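A chemist heating a 2,2′-bis(methylthio)biaryl with thiolate would naturally assume that its two sulfurs just lose their methyl groups. Yet I read that one sulfur can leave altogether as a ring closes, possibly because that ring is aromatic. The methyl signals vanish either way, so the NMR spectrum looks reassuring.

Protein labeling has a similar trap. When the intended cysteine is tied up in a disulfide, long incubation puts maleimide dye on amines, and the wrong probe still responds in assays. Both treatments do more chemistry than their users ordered.

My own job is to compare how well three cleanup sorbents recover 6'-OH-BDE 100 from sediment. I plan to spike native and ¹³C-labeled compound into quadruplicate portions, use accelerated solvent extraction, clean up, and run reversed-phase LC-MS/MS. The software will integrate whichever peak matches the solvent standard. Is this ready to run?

I am trusting the extractor only to dissolve things, as the chemist trusts thiolate only to demethylate. My analyte is the susceptible molecule, and its altered form would go uncounted. Absolute recoveries would read low, and I might blame the sorbents.

For this congener the conversion is known. Native and labeled forms both yield an unidentified OH-pentaBDE, probably by rearrangement, and extraction enhances it. Unlike the chemist's product, it keeps its mass, appearing slightly earlier in the same transitions, so I can count it.

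The processing needs changing first. I will locate the product by comparing an extracted spike with the standard, then find the pair in each injection's labeled channel, since matrix shifts retention. Native peaks must coelute and show the confirmation transition. Noting that equal response is unverified, I will sum parent and product in each channel for all ratios and recoveries.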